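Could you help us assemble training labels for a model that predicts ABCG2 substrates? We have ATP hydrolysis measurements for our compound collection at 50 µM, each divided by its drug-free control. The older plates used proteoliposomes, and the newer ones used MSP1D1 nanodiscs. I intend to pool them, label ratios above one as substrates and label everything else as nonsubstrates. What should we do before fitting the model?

Each ratio arises from a mixture of empty and drug-loaded transporters, and empty ABCG2 cycles much faster in nanodiscs. A substrate that probably slows closure, such as topotecan, therefore scores above one in liposomes but below one in discs. Estrone-3-sulfate stimulates in both, so you cannot simply flip the labels.

Separate the records by membrane system and restore the absolute rates. Mark compounds that fail to stimulate as unresolved, and retest the disc compounds in liposomes. Assign final labels from direct, ATP-dependent transport measurements, or your model will learn to reject real substrates.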